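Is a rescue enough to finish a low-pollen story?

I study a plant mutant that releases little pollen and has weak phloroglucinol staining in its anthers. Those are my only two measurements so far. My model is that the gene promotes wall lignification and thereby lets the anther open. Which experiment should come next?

Best answer: Most people would complement the mutant, but recovering both traits cannot show that one causes the other. The stain mainly sees coniferaldehyde residues. It can nearly vanish from anthers that keep their lignin autofluorescence, open punctually and shed poorly because their pollen has died.

Instead, section anthers through flower opening and apply Alexander stain to intact ones, using at least three plants each of mutant and wild type. Claim defective dehiscence only for absent or delayed opening with pollen inside. Normal opening with green, collapsed grains indicates abortion.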